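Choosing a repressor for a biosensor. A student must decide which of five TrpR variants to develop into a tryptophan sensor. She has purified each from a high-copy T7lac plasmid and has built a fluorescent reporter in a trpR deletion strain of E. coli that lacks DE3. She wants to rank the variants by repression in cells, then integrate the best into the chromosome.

A fair ranking requires equal repressor levels, which her present plasmids may provide. High-copy T7lac vectors can give IPTG-adjustable, above-native expression without T7 polymerase, so rebuilding all five is premature. She should transform the reporter strain, try 0, 3, 5, 10, 15, 100 and 1000 µM IPTG, and immunoblot equal total protein from cultures of equal density. She can then rank the variants at doses giving matching bands, with corresponding empty-vector controls. Because this behavior is thinly documented, her blot must confirm it. Missing or unresponsive bands would justify subcloning.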